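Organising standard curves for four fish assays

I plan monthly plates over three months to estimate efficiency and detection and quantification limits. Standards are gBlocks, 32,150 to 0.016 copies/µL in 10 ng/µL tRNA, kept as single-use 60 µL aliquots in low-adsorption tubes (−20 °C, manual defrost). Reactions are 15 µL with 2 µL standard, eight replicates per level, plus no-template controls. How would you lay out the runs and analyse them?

A gBlock molecule in these standards is diluted, frozen once, held without defrost cycles and thawed once. While liquid, it could meet the tube wall, but that surface binds little and each aliquot contains 600 ng of competing tRNA. While frozen, it undergoes negligible hydrolysis over three months. A one-cycle shift would require losing about half the molecules, which is implausible under these conditions. The template should reach the reaction intact.

At pipetting, the main uncertainty is whether a molecule enters the well at all. The range corresponds to ten fivefold levels, from 64,300 to about 0.03 copies per reaction. At the lowest four, roughly 4.1, 0.82, 0.16 and 0.03 copies, Poisson sampling allows about 98%, 56%, 15% and 3% positives. Dropouts there are expected and help define the detection limit.

The plan can therefore proceed with one 96-well plate per assay per month, twelve in all, each holding 80 standard wells and eight to sixteen no-template controls. Each plate uses 16 µL per level, so four need 64 µL, and at least two aliquots per level should be allotted each month. Standards are thawed, mixed, spun and loaded from low to high. With a fixed threshold for each assay, Cq is regressed on log10 copies over the consistently detected linear range, probably about 20 copies upward. Efficiency is 10^(−1/slope) − 1, ideally 90–110%. The detection limit comes from a binomial fit at 95% detection, including all negative standard wells, and cannot truly fall below about three copies. The quantification limit is the lowest amount meeting a preset precision, such as a 35% CV in back-calculated copies. Monthly slopes and intercepts should agree within ordinary run variation, allowing the 24 replicates per level to be pooled with a plate term and the limits reported with confidence intervals.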